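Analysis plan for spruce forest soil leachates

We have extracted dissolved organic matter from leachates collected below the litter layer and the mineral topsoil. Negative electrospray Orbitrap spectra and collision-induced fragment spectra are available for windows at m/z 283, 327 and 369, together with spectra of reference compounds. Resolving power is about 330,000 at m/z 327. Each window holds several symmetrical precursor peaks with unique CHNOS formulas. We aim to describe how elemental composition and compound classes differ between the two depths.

We will test the formulas before using them to filter fragments. Peak width, m/R, is about 1 mDa, so an apparently single peak may include P, Cl or F ions, particularly under a CHOS assignment. Accepting only compatible losses would make these undetectable.

1. We will recalibrate with CO₂ and H₂O losses and retain unassigned peaks.

2. We will compile several thousand losses from negative-mode reference spectra, with formulas and compound classes, deliberately including phosphorus and halogen losses.

3. For all singly charged pairs in a window, we will compute Δm = precursor m/z − product m/z from measured values. The initial matching tolerance of ±0.2 mDa will be tuned on our reference compounds.

4. In the decisive step, we will classify every unfiltered match as compatible or contradictory. We expect roughly two thirds or more of sulfur-loss matches to fall on CHOS precursors, and the great majority of nitrogen-loss matches on CHNO precursors.

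5. We will estimate chance matching with decoy losses and alternative tolerances. Precursors that hardly fragment should yield almost no matches.

6. Peaks with recurring P, Cl or F losses above chance will be flagged as possibly mixed or misassigned, then reassigned with those elements. We will seek confirmation at higher resolution or from ³⁷Cl (+1.9970 Da, about 32% per atom). A ³⁴S signal will not clear a flag, because other ions may accompany a true sulfur compound.

7. Consistent precursors will be described by their proportions of putative classes, giving little weight to CO₂ and H₂O losses. Because stronger peaks collect more matches, depth comparisons will use precursors of similar intensity.

This approach has been little tested and lacks validation by spiking, so we will not infer the hidden share of signal. Matches will not be taken as proof of parentage or structure, nor sparse matches from weak or resistant ions as evidence of purity.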